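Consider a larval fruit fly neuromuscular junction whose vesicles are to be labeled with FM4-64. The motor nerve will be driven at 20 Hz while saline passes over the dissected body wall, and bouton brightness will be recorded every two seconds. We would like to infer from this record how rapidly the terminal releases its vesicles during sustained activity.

Dye loss requires fusion and then escape, so mean loss time is roughly fusion wait plus escape time. Ignoring the second term can underestimate release rates. Qualitatively, the scavenger Captisol hastens FM4-64 loss in mouse hippocampal cultures at 20 Hz, though results vary by lab and flies may behave differently. Test that term by interleaving FM4-64 and quicker-escaping FM2-10, each destained with and without 1 mM Captisol. Equal fractional rates throughout mean saline suffices. If Captisol closes the gap without shifting FM2-10, use it whenever you destain.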